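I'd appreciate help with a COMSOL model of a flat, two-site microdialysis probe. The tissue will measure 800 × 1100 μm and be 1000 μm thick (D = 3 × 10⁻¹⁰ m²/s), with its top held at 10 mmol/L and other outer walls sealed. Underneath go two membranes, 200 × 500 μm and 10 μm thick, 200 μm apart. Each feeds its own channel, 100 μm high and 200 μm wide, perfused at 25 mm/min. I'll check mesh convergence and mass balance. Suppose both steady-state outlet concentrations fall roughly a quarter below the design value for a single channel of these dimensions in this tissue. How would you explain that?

I'd start with what limits delivery. Each channel carries 0.5 µL/min, whereas the entire tissue block has a diffusive conductance, DA/L, of only about 0.016 µL/min. The perfusate therefore stays dilute, and both membranes act as strong sinks. Their depletion zones extend hundreds of micrometres, well beyond the 200 μm gap, and the sealed walls prevent replenishment from the sides.

Is that competition large enough? The block's resistance is about 3.8 × 10¹² s/m³. Local spreading, membrane and channel resistances add roughly 3 × 10¹² per site, assuming a fairly permeable membrane. With two sites, the shared block carries both fluxes, so the effective resistance per site rises from roughly 7 to 10 × 10¹² s/m³. That gives a drop of around 30%, close to yours. Numerical error of that size is unlikely once your mesh and mass balance checks pass.

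The shortfall is most likely real competition for the same solute supply, so the single-channel design value doesn't apply to the pair. Confirm this by making one membrane impermeable: the other outlet should return close to the design value. Calibrate with both channels running, and enlarge the tissue domain before optimising spacing, since the sealed walls exaggerate the coupling relative to open tissue.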